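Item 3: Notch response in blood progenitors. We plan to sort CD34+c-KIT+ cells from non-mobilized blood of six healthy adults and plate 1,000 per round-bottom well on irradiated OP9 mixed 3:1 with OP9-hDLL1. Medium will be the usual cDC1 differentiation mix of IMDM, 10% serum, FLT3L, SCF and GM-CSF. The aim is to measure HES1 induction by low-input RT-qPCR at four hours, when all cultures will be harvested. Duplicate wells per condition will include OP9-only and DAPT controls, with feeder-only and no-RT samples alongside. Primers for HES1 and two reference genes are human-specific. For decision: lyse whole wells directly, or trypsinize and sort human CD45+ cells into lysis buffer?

A higher HES1 signal on OP9-hDLL1 could in principle come from the feeders, which will supply much of the RNA in a whole well. Human-specific primers address that, and the feeder-only samples would expose any cross-reaction. The no-RT samples cover genomic DNA. Serum and cytokines can raise HES1 independently of the added ligand, but the OP9-only wells share that medium, and DAPT tests whether the increase depends on gamma-secretase. Four hours also leaves little time for proliferation or differentiation to change the population being measured.

Sorting would introduce an alternative explanation that is harder to dismiss. Trypsin solutions usually contain EDTA, and calcium removal can activate Notch without ligand. That could raise HES1 during handling in the OP9-only cells as well, blurring the contrast, while leaving it sensitive to DAPT. HES1 mRNA is also short-lived, so a real response could decay during detachment, staining and waiting for the sorter. A flat result would then be ambiguous, particularly after losing a share of only 1,000 cells.

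A flat result from direct lysis could instead reflect dilution of human RNA by mouse RNA. However, 1,000 cells is a workable input for targeted low-input RT-qPCR, and the two human reference genes will show whether enough material was recovered and normalize for its amount. Having ligand on only a quarter of the feeders might soften the response, but round-bottom wells encourage contact, and the harvest method would not alter that exposure. Sorting would be valuable if the cells were needed afterwards or if subsets had to be resolved, but every culture ends at four hours and the aim is an average response in an already purified population.

Lyse the whole wells directly. The primers provide the separation that sorting would offer, and immediate lysis preserves the transcript level at the intended time. The controls already listed are sufficient.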